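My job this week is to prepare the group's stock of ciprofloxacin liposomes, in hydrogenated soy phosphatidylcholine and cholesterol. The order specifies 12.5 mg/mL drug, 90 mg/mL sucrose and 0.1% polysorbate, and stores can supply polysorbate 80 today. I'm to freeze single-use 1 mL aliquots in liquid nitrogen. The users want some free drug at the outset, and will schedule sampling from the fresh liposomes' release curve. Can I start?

Damage from repeated thawing would be the usual concern, but each aliquot will be thawed only once. What stops me is that the plan treats members of an additive family as interchangeable, and treats thawed material as fresh. Near relatives can behave quite differently in a frozen suspension, whatever protectant accompanies them. And if freezing turns some of the cargo solid, there is less dissolved cargo pushing outward afterwards.

For me, that means that the number on the polysorbate bottle could decide whether we have a usable stock. It also means that the borrowed curve will run too fast, so the users may stop sampling with much of the drug still inside.

I can't start as written. With these liposomes, polysorbate 80 produces agglomerates on freezing even in sucrose. Polysorbate 20 and Brij 30 don't, though no one can tell me why. Neither preserves the fresh kinetics, since they mostly free some drug at the outset, and the rest emerges at about half the unfrozen rate.

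I'll get polysorbate 20, confirm 4:1 sucrose to lipid, and pilot 0.05%, 0.1% and 0.2%, equilibrating for thirty minutes before freezing. The middle one should give 15–20% free drug. I'll check for deposits and clouding over the first half hour after thawing, run unfrozen and surfactant-free frozen controls, and give the users a curve measured on thawed material.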